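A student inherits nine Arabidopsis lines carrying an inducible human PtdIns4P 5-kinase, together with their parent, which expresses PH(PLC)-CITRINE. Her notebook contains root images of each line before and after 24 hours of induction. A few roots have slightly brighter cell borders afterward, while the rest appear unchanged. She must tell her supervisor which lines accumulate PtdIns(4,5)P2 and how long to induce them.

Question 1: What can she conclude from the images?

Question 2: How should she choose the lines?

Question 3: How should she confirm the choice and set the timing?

Answer 1: The usual approach is to shortlist roots that recruit PH(PLC) to the plasma membrane, but this can reject excellent lines. The sensor can remain cytosolic despite a massive increase in its target, hiding essentially the whole effect. Nobody has settled whether competing proteins or fast turnover is responsible. She can exclude none of the nine. Adding brefeldin A to expose weak recruitment is no remedy, since it disturbs trafficking and phosphatase localization.

Answer 2: She should measure the lipids themselves in every line.

1. Grow all nine and the parent for about six days.
2. Assign at least three replicates of three seedlings to both induction and mock treatment.
3. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours.
4. Extract lipids, separate them by thin-layer chromatography, and quantify by phosphorimaging. Without isotope access, use a collaborator or phosphoinositide mass spectrometry.
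5. Calculate F2 = PtdInsP2/total labeled phospholipid, F1 = PtdInsP/total labeled phospholipid, and R = F2/F1.
6. Divide each induced value by its mock counterpart.
7. Retain lines with parent-like mock values in which F2 and R rise reproducibly more than in the parent. Twofold is only a provisional cutoff, to be adjusted to replicate scatter.

Answer 3: She should repeat the measurement on retained lines across inducer doses and times, expecting product to rise as substrate falls. The shortest adequate induction is best, because root defects can emerge within 12 hours.

She can also introduce the PtdIns4P sensor PH(FAPP1) in a distinguishable color, or after segregating away the existing reporter. A lower membrane/cytosol ratio after induction supports kinase activity but does not quantify product.

Her report should acknowledge that standard chromatography leaves isomers unresolved and that whole seedlings dilute tissue-specific changes. Since PtdInsP also falls, later phenotypes cannot be assigned to extra PtdIns(4,5)P2 alone.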